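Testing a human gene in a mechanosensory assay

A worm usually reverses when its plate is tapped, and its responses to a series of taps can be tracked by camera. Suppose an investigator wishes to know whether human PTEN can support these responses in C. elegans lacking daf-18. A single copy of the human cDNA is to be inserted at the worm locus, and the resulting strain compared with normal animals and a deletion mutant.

Reproduce the entire arrangement that is known to rescue. Downstream of the native promoter, place GFP::T2A, the PTEN coding sequence in frame and ending in a stop codon, and the unc-54 3′ UTR. Follow these with a loxP-flanked cassette for neomycin resistance and pharyngeal GFP, and do not excise it. Built this way, the locus restores behavior at least partway to wild type.

A plain exchange of reading frames seems more faithful, since it preserves the worm's 3′ UTR. It can nevertheless act as a deletion while carrying a flawless insert and producing full-length message, and so make a conserved function appear lost. The native UTR may yield too little protein, but the designs differ in several respects and the cause is unresolved. Changing the UTR alone therefore cannot be relied upon.

Target the cut immediately after the start codon, using homology arms of about 500 bp on either side of the worm reading frame. Prepare a null with the same guide and arms but no human gene. Track both strains and wild type on the same day, and take clear improvement over the null as rescue.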